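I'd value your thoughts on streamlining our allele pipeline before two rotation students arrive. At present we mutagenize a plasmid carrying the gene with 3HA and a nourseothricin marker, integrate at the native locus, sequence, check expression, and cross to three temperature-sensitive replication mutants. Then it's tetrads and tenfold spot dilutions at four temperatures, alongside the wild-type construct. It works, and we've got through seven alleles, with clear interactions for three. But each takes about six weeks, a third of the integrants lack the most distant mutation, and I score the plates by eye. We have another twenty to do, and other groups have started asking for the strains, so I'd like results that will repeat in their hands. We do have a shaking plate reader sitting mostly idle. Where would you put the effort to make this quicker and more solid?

I'd put the effort into strain construction and run the twenty alleles in batches. Your assay already finds clear interactions.

The distant mutation is probably lost when recombination occurs between it and the marker. Make one recipient with the whole mutagenized region replaced by URA3, leaving no internal homology, and use a diploid if the gene is essential. Transform with a fragment carrying 300 to 500 bp flanks, select on nourseothricin, and screen for loss of URA3. Cas9 cutting near the distant site is a good alternative if the donor destroys the target. Keep sequencing the whole gene, and price synthesized fragments for the multisite alleles.

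While you're redesigning, leave 3HA off the alleles you cross, keeping the native stop codon and the marker beyond the terminator. Tags are often harmless, but one can occasionally change or even reverse an interaction, and your tagged wild type can't reveal an effect that needs both tag and mutation. Use tagged versions for westerns if you lack an antibody, and retest your three hits untagged before distributing them.

For the biggest time saving, make that recipient as three diploids, each heterozygous for one replication mutation, so you can transform and sporulate without crossing. That triples the sequencing, so if dissection is your real bottleneck, keep the crosses and overlap batches of five or six. Either way, run the westerns during sporulation.

For reproducibility, carry two independent integrants per allele and compare doubles with their single mutant siblings. Fix the starting OD, medium and imaging days, put the matching wild-type construct double on every plate, and score coded photographs against a reference set. Log actual incubator temperatures, since one degree can change the result.

Use the reader for borderline interactions, after piloting it on your three positives and one negative. Start log phase cells at OD 0.05 in 150 µl, read every ten minutes at one semipermissive temperature, and fill the edge wells with medium. Keep spots as the main assay, since other labs can repeat them easily.

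Build the recipients before the students arrive, and give each a known allele to score blind. If they reproduce your result from the written protocol, it's ready to ship with the strains.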